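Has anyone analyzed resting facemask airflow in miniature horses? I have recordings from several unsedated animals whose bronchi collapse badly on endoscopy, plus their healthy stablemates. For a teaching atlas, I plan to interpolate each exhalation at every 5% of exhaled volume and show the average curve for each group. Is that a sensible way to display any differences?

Plot flow and volume against time first. Dogs with severe collapse can exhale quickly, then spend most of expiration releasing very little air, without a scooped loop. Your volume grid would reduce such a tail to a few points.

For each breath, measure from the post-peak fall below 25% of peak flow to the next sustained inspiration, and divide by total expiratory time. Rule out leaks and pauses. This is unvalidated in horses, whose normal expiration can be biphasic, so use the stablemates as your reference.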